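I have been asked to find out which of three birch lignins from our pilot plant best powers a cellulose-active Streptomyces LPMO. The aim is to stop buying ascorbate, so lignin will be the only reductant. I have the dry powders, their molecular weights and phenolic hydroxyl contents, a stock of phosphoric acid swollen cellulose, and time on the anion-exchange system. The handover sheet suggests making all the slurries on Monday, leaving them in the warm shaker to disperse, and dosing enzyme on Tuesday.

The Monday step is what I need to change. Electrons probably reach the enzyme on small dissolved phenolics, which makes soaking sound useful. But a day of warmth with cellulose can reduce the yield with everything still in the tube, for reasons nobody has settled. I could end up rejecting a good lignin because of my schedule. Washing is no remedy, since the solid seems slow to replace its mediators.

1. I will note which powder has low molecular weight and plenty of free phenolic groups, since that is the likeliest winner.
2. I will weigh 10 mg portions in advance and store them dry and unwashed.
3. In one sitting, I will make replicate 1 mL reactions containing lignin, 20 mg cellulose, buffer and 0.5 mg enzyme. Each gets the same brief gap between wetting and enzyme, and nothing is decanted. If the enzyme is late, the whole setup waits.
4. I will shake them for 24 hours. The usual starting point is pH 5 and 50 °C, which I will adjust for this bacterial enzyme.
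5. Alongside, I will run blanks lacking enzyme, blanks lacking donor, and a 1 mM ascorbate reference.
6. I will rank the lignins by blank-corrected oxidized peak area, expecting ascorbate to give more product and a few peaks of its own.
7. If we need to know where the winner's activity resides, I will assay it whole, as an extract and as washed solid.

Support for this timing is narrow, and findings vary between labs, so birch may behave differently. I can check by holding extra replicates as the sheet suggests, giving them the same 24 hours with enzyme, and calculating held area over fresh area after blank correction. Only a ratio near or above one would justify the Monday slurries.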